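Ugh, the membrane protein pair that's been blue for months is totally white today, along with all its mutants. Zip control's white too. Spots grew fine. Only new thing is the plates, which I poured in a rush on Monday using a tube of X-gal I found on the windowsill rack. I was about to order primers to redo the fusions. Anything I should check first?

Hold the primer order. A white zip control points to the plates, most likely light-damaged X-gal. Forgotten IPTG is next, then adding X-gal to very hot agar.

- Pour new plates with fresh X-gal (40 µg/ml), IPTG (0.5 mM) and both antibiotics, added at about 50°C. Keep the plates dark and the stock in foil at −20°C.
- Meanwhile, drop a little fresh X-gal beside one white zip spot and IPTG beside another. Whichever restores blue overnight identifies the problem.
- Respot zip, your wild-type pair and empty vectors at 30°C for 24 to 48 hours, including an old-batch plate if you have one.

If zip stays white on good plates, cotransform your existing plasmids into fresh reporter cells from the freezer stock.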